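Why should adding more of something give you less? Consider porous polymer particles, made by dispersing an oily solution in water. Raising the oil fraction enlarges their pores, but only briefly. Beyond a narrow window the pores shrink, possibly because the droplets harden slowly enough for the pore-forming additive to escape. One adjustment can move two things that pull against each other.

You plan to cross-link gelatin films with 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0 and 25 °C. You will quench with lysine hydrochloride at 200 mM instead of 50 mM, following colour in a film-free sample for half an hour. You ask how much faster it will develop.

Your adjustment also moves two things, and wherever that happens the unintended change can overtake the intended one. Oil brings slower hardening, and lysine hydrochloride brings chloride, mole for mole. The chemistry is unrelated, but added salt appears to slow this reaction. So expect slower colour, and don't assume that your films will stop cross-linking sooner.

Under your conditions, colour forms fastest near 50 mM, and 200 mM lags behind even 20 mM. Please run 20, 50, 100, 150 and 200 mM, plus 50 mM with 150 mM NaCl, which should also lag if salt contributes. Read absorbance at 437 nm every five minutes for half an hour, and again at 24 hours. Colour is indirect evidence, so assay residual aldehyde if timing is critical. Choose by the early readings, because the high doses all finish alike.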